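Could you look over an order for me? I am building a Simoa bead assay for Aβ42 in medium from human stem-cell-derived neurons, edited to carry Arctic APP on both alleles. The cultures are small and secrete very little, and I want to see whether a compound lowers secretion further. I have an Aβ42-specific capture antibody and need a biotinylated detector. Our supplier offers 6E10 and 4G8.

Most people would order 6E10, since Arctic changes a residue in the 4G8 epitope. Yet binding can survive a substitution, and background and epitope access also govern sensitivity. On MSD plates, 4G8 may even be better for young Arctic mouse brain, though that evidence is thin and cannot rank bead assays.

Buy a little of each. Serially dilute one pool of medium, and keep the detector that quantifies it at the greatest dilution with acceptable linearity and spike recovery. Either could misread the amount, so calibrate with synthetic Arctic Aβ42 before quoting absolute concentrations.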